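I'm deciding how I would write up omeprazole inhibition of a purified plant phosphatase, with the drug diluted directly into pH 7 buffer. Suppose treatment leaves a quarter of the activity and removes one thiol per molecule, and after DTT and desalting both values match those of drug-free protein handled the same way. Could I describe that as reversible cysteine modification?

I could. I would worry if DTT merely held the activity steady and left thiols blocked, as happens with unacidified omeprazole on Giardia triosephosphate isomerase. In my case, activity would actually climb from a quarter to the control level, and the missing thiol would return with it. Desalting and the matched control would keep leftover DTT from explaining the count. That is direct evidence of reversal, whether or not the drug ever met acid. I'll tabulate both measurements before and after reduction, relative to their controls, and call the modification reversible.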